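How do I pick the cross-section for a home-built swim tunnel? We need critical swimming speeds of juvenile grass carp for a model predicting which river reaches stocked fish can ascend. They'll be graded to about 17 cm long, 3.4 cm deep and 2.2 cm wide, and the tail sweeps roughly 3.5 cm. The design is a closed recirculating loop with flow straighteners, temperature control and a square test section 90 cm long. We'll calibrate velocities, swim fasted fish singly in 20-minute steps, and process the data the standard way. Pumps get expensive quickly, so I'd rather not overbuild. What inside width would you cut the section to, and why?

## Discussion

What would the usual rule give me? Treating the body as an ellipse, I get a frontal area of about 5.9 square centimetres. Blocking is commonly ignored below ten percent of the section, so an 8 cm square just passes.

But where does the water go once the fish swims? It squeezes past a moving body and tail. The tail sweep times the body depth is about 12 square centimetres, nearly a fifth of that section. This envelope is not solid, but it suggests that the resting outline understates the confinement. A centred tail would also pass just over 2 cm from each wall.

Would that change the result? I think it could. Faster flow around the body makes the fish work harder than the calibration implies. Nearby walls alter thrust and offer slower water. Near exhaustion, carp use wider beats and bursts, which a tight section can hinder. I expect a low critical speed on balance, though the direction is uncertain. Empty tunnel calibration misses these effects, and standard processing might apply no correction. Your model could then mark passable reaches as barriers.

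Is length a problem too? At over five body lengths, there is reasonable room to burst and glide. Grading and single swimming remove most concerns about size and crowding.

How much width is worth paying for? At 12 cm, body blockage is about four percent and tail clearance is roughly 4 cm. At 15 cm, they become 2.6 percent and nearly 6 cm. At 20 cm, blockage falls only one more point. For a design speed of 1.5 metres per second, those widths need about 22, 34 and 60 litres per second.

I would cut it to 15 cm inside and apply the blocking correction anyway. I am fairly confident that 8 cm is too tight, while the exact optimum is a judgement.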